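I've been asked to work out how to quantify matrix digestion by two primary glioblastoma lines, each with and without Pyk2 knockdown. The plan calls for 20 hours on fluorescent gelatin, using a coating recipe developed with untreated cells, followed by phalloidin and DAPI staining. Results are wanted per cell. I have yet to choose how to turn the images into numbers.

Unequal proliferation is the obvious concern, but reporting per cell allows for differing cell numbers.

What bothers me is that the coating was proved under only one set of conditions. Films can lose their grip when the demands on them change, and the resulting absence looks like destruction. Nanosheet coatings on filtration membranes can peel away in water, probably from poor contact, leaving a loss one might blame on oxidation.

My film must bear cells whose pull may change. If I count everything dark, gelatin hauled aside will inflate the knockdown's score and could conceal or invert an inhibition.

Pyk2-depleted glioblastoma cells can indeed fold and tear gelatin that is adequate for controls, probably through extra tension. I'll therefore classify before thresholding, with filenames masked. Dark dots without bright rims, especially near actin puncta, count as digestion. Crisp gaps against bright wrinkles count as suspected tears. I'll exclude tears and folds from the background and the mask, apply one threshold, and divide by nuclei in the remaining area. Torn area and excluded cells get their own columns.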